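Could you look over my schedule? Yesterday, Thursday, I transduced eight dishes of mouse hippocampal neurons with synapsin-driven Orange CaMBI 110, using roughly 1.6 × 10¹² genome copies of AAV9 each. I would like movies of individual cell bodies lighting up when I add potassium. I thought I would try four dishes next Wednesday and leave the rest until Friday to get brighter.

Your movies' light comes from sensor oxidizing furimazine, and it increases when calcium binds. Overexpressed CaMBI forms puncta, however, and those cells fluoresce but barely luminesce or respond. This may be widespread by Tuesday, day 5, so record on Monday, day 4.

That timing has limited support, so check fluorescence daily from Sunday and confirm that one diffuse dish responds. Wait longer only if cells are faint and diffuse. Exclude punctate cells before analysing responses, and report their share. For backup, transduce fresh cultures later instead of saving these.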